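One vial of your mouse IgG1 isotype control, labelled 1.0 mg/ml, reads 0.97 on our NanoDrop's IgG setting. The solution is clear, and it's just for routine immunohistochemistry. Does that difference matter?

No, that difference doesn't matter. A reading of 0.97 mg/ml is only 3% below the label, within normal NanoDrop variation and far too small to affect immunohistochemistry. You used the right setting, too.

Treat the vial as 1.0 mg/ml and dilute it to the same final concentration in µg/ml as your primary antibody, which may mean a different dilution factor.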